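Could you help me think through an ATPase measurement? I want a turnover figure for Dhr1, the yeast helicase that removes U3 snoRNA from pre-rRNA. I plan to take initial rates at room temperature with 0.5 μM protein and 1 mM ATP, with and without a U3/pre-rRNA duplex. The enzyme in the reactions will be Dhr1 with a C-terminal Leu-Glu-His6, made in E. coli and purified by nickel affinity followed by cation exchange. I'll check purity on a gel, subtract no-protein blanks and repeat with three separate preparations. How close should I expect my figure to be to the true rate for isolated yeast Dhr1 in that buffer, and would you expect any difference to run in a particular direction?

The measured figure is a hydrolysis rate divided by a nominal enzyme concentration, and it comes from a tagged bacterial product standing in for the yeast protein. Errors shared by all three preparations will survive averaging.

The first difference is the construct. Eight extra residues could matter if the native terminus were buried or contributed to catalysis, and comparing reactions with and without RNA would not cancel an effect specific to one state. However, ATP is hydrolysed between the two RecA-like domains, far along the chain from the tag, and nothing given suggests that the terminus controls this step. Neither the tag nor missing yeast modifications gives good reason to expect a large shift in either direction.

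The second is the active fraction. A gel counts misfolded and functional protein alike, so a preparation that is 70% active gives a turnover 30% too low. This largely cancels in the stimulation ratio but remains in the absolute figure. A severalfold error would require most of the soluble, twice-purified protein to be inactive, which is possible but not the likeliest outcome.

The third is material that accompanies the enzyme and is therefore absent from the blank. Bacterial RNA or ATPases would raise the apparent basal rate and shrink the stimulation. Cation exchange after nickel affinity should remove most of both. An A260/A280 near 0.6 and a nearly inactive Walker B mutant would confirm this.

The figure should be a fair estimate for isolated Dhr1 in that buffer, within roughly twofold as a practical judgement. Any difference is somewhat more likely to be on the low side because of inactive protein, but no correction is justified in advance. The rate should be reported per total enzyme at the stated ATP and duplex concentrations, and called kcat only if both are saturating, which requires duplex in excess of the 0.5 μM protein.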